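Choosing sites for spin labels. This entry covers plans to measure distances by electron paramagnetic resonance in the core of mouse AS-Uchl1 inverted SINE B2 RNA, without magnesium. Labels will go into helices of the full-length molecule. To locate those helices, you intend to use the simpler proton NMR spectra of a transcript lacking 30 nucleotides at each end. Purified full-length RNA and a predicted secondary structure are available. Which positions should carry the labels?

Choose sites only from a fragment whose base pairing matches the full-length RNA's. Without magnesium, your intended cut disrupts this RNA's native core pairing and would misguide the labelling.

1. Overlay fragment and parent imino proton spectra, which report pairing. Use equal concentrations in 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O at 298 K, since near-neutral phosphate gives fewer core signals. Require retained core peaks and no new ones.

2. Dilute failing samples to test for dimers.

3. Continue past failures, moving each end separately. Further 3′ trimming restores this core, but overshooting by one nucleotide introduces non-native signals.

4. Confirm against the parent by imino NOESY, because it links neighbouring pairs and identifies the helices.

A new member asks, "What makes the longer piece misfold, and would knowing change these steps?"

Severed strands may find new partners, but that is only a proposed explanation. The comparison detects altered pairing whatever produces it. Put the labels in helices that fragment and parent share.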